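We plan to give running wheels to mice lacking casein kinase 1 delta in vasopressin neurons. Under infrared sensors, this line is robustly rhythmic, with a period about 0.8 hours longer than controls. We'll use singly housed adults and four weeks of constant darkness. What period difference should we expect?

You are carrying a clock phenotype from one assay to another, which can fail when a rhythm is barely holding together. Mice lacking Bmal1 in these same neurons usually stay weakly rhythmic under motion sensors, yet can lose their wheel rhythm after 10–20 days in darkness. Nobody knows why, and reports are mixed, so anyone using that line should check both readouts.

That discrepancy concerns the survival of a weak rhythm, though, and yours is robust. For your deletion, wheels and infrared sensors agree on the period change. Expect sustained running rhythms about 0.8 hours longer than those of controls. Go ahead with the wheels, and estimate each animal's period with your usual periodogram.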